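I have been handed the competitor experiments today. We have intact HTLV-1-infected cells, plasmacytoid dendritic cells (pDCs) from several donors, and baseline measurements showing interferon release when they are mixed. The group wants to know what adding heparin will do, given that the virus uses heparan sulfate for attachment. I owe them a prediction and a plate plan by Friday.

My instinct says inhibition, but where is the virus? It is embedded in surface matrix, probably beyond a competitor's reach. A long polyanion could even fasten that matrix to pDCs. I will therefore predict more contacts and more interferon. Support is limited and the bridging unproven, so I need a dose series.

I also need three separate readouts. With 20,000 cells of each type, paired within donor and line, I will image CD123-stained samples at 4–5 hours and divide conjugates by conjugates plus singles of both types. I will collect interferon at 20–24 hours. Transmission gets its own reporter T cell assay, where I expect little change.

Supernatant and a 0.4 µm transwell will check contact dependence, and the envelope's receptor-binding domain will show that inhibition is detectable. A TLR7 agonist response should be unaffected by heparin if adhesion explains the rise. Finally, I will add heparin to matrix isolated without it. If interferon rises there too, cell pairing cannot account for everything.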